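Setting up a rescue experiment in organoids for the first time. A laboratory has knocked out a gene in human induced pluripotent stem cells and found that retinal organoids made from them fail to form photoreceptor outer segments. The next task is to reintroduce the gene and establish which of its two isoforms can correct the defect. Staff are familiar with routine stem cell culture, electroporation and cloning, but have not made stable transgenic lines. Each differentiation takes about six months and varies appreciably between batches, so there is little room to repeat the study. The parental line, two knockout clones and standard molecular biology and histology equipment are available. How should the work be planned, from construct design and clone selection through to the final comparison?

The best plan is to insert each isoform as a single copy at a safe harbour such as AAVS1 in both knockout clones, and differentiate all lines side by side. The main risk is silencing, since a transgene expressed in stem cells may be off in photoreceptors, making a functional isoform look inactive.

Use identical donors with a CAG promoter, untagged coding sequence and puromycin selection, plus an empty donor control. Add a small tag only if no antibody exists. A photoreceptor promoter such as CRX or GRK1 is better if widespread expression is harmful, while knock-in at the native locus is preferable if dosage is critical. Avoid CMV and lentivirus, which silence readily.

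Electroporate the donor with Cas9 ribonucleoprotein, recover with ROCK inhibitor, and select after two to three days at a dose set by a kill curve, typically 0.25 to 0.5 µg/ml. Pick about 24 colonies per combination. Check both junctions, copy number, insert sequence, karyotype and pluripotency, then bank two clones each with similar protein levels. Allow three to four months.

The core comparison has seven lines: the parent and each knockout carrying empty donor or either isoform. Start three independent batches two to three weeks apart, each containing every line, with 40 to 60 organoids per line to cover losses. Around days 60 and 120, stain a few for the introduced protein alongside CRX or recoverin. This reveals silencing early enough to start backup clones or another promoter.

Score at about day 180 to 200, once the parent has a clear brush border, and hold some organoids for another month in case rescue is slow. Measure outer segment frequency and length blind in about ten organoids per line per batch, using PRPH2, rhodopsin and ARL13B, and fix spares for electron microscopy. Treat clones and batches as the replicates. Conclude that an isoform cannot rescue only if its protein was present in those photoreceptors.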